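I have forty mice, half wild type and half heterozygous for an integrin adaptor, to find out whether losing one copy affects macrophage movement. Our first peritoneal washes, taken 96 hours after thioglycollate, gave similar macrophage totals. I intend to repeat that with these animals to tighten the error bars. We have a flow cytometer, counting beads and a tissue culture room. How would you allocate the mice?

Split them four ways and provoke exit. A late total reflects arrival and loss together, so slowing both could conceal a defect however tight your error bars become. That explanation is plausible but unproven.

1. Confirm that your LPS batch clearly lowers wild-type counts.
2. Give 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomly assign each genotype to PBS or 1.25 µg LPS in 250 µL by the same route.
3. Four hours later, count live F4/80-positive lavage cells, excluding eosinophils.
4. Model log counts with genotype, treatment and their interaction. Exponentiating the interaction gives Q, the heterozygous LPS/PBS ratio divided by the wild-type ratio. Values above 1 suggest slower departure.
5. Regardless of Q, seed 100,000 macrophages from PBS-treated animals over 5 µm transwell pores, with or without 10 ng/mL MCP-1 below. Count the undersides at 18 hours, comparing basal and stimulated migration separately.

Report altered migration if Q's confidence interval excludes 1 and the transwell agrees. Claim normal migration only if both assays' intervals fit within equivalence margins chosen beforehand.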